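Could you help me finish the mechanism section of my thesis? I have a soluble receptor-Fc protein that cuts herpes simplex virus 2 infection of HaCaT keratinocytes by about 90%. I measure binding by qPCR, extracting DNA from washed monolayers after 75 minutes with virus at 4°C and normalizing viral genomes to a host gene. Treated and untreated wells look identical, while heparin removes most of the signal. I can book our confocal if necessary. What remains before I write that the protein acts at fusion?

Writing "fusion" now could credit a late step with an effect that partly belongs to attachment. Cold binding may mostly reflect heparan sulfate tethering, which is all your heparin control validates. An inhibitor that leaves it untouched can still halve the virus that cells retain at 37°C, so the warm measurement matters most.

1. Preincubate virus for two hours at 37°C with buffer, a neutralizing dose of your protein, or a matched inactive Fc protein. Split each mixture among cold, warm and infectivity assays.
2. Repeat the cold binding for 60–90 minutes on ice, including heparin, then wash and extract.
3. Add virus to the warm wells directly at 37°C. After 20 minutes, replace it with medium containing the same treatment. Wash and extract 100 minutes later. Do not trypsinize, since you need both surface and internal genomes.
4. Calculate A as treated genomes per cell divided by control genomes per cell.
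5. Book the confocal, because qPCR cannot score penetration. Fix parallel warm wells given virus with separately labeled capsid and envelope. Count capsids lacking envelope signal as penetrated, and calculate P as the treated penetrated fraction divided by the control fraction.
6. Compare A × P, the approximate relative capsid delivery, with your relative infection of 0.1. If infection is much lower, part of the block is unexplained.
7. Add the protein after cold binding, warm the cells, and apply a brief polyethylene glycol pulse. Rescue without a boost in controls implicates fusion or preceding uptake, but leaves an additional attachment effect possible.

With normal cold binding, low A suggests impaired stable attachment, whereas normal A with low P supports a penetration block. Both effects can coexist, and other cell types may differ.

Evidence for the temperature discrepancy is thin and its cause unproven. Collect earlier warm samples to check whether degradation explains any loss. For now, report unchanged cold binding and state that stable attachment at 37°C remains untested.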